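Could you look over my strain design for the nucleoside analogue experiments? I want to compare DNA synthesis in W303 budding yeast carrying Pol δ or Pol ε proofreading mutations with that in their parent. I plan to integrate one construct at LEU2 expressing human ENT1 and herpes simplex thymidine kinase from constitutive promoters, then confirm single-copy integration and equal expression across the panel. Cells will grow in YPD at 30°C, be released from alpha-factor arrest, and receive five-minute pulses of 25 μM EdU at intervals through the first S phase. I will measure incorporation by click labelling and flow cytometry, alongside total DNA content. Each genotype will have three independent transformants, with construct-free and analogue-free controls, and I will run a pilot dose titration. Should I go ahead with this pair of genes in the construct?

Budding yeast takes up thymidine poorly and has no thymidine kinase of its own, so both genes have a job to do. ENT1 lets EdU in, and the viral kinase phosphorylates it so that it can enter the nucleotide pool. With only five minutes to label, you need both steps to be efficient.

The thing I would think hardest about is the EdU exposure. Raising it brightens the signal only until uptake or phosphorylation becomes limiting, and heavy or prolonged labelling can activate the damage checkpoint and hinder the synthesis you want to measure. Proofreading mutants could plausibly respond differently from their parent. However, that trouble is expected mainly with long exposures or when cells go on to copy EdU-containing templates. You are sampling short pulses in the first S phase, so there is little opportunity for it. Your 25 μM is a reasonable starting point, and the pilot will show whether it gives a useful signal.

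I also wondered whether a difference in brightness could reflect something other than synthesis. Unequal transporter or kinase levels could do that, but you are confirming copy number and expression at a common locus. Altered dTTP pools could change how well EdU competes, and a mutant might leave the arrest late. Your time course of total DNA content gives you an independent view of both entry into S phase and progress through it, so you would not be relying on brightness alone. The construct-free and analogue-free controls will show background and any disturbance from the labelling system itself.

These strains are mutators, of course, and any one isolate might acquire a change that affects labelling or growth. Three independent transformants should expose an odd one, while occasional cells that lose construct function would barely shift a flow profile. Neither gene should create much selective pressure during ordinary growth without the analogue.

So yes, I am confident that this pair suits your experiment. Go ahead and build the construct as you have designed it.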